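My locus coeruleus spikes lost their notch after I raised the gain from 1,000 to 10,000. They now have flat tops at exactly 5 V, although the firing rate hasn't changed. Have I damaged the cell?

Almost certainly not. Flat tops at exactly 5 V mean the amplifier or digitiser is clipping, which cuts off the part of the spike carrying the notch. At a gain of 10,000, anything above 500 microvolts at the electrode hits that limit. The unchanged firing rate is also reassuring.

Go back to 1,000 and the notch should reappear. If you want a larger signal, choose a gain that keeps the biggest peaks around 2 to 3 V, or just zoom the display. The clipped stretch is still fine for spike counts, but leave it out of amplitude and shape measurements.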